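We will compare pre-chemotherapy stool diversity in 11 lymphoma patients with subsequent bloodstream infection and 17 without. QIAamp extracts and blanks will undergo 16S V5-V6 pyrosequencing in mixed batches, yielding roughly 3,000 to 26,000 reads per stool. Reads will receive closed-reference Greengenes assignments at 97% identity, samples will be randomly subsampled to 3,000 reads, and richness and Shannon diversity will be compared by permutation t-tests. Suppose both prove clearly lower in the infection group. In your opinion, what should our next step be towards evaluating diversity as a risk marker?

Let's first ask what differs between our groups besides their gut diversity. Depth varies almost ninefold, and we assign taxa before subsampling, so could deeply sequenced stools keep an advantage? Closed-reference assignment matches each read against a fixed database, independently of how many other reads there are. Drawing 3,000 assigned reads from 26,000 is therefore statistically equivalent to having collected only 3,000 assigned reads. Extra rare taxa drop out in the draw, so the depth effect really does cancel. Mixed batches and blanks address the other obvious processing differences.

Reference coverage need not cancel in the same way, because we discard unmatched reads. To create a clear difference, the infection group would have to carry substantially more diversity that Greengenes misses. Human stool is comparatively well represented, so that is unlikely, and a glance at each group's mapped fraction will tell us.

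The patients themselves may also differ. Recent antibiotics, earlier chemotherapy or greater illness could both lower diversity and raise infection risk. These effects could be sizeable, but they would not invalidate a marker measured before the outcome. They bear on whether diversity causes anything, and whether sequencing adds to what we can already read in the chart.

We can therefore accept lower pretreatment diversity as a real association in this cohort and move on to testing prediction. We should plot ROC curves for richness and Shannon diversity, with confidence intervals, to see how well they separate individuals, then fix one metric and a provisional threshold. With only 11 infections, those estimates will be wide and the threshold optimistic. The decisive next step is an independent prospective cohort, using the same pipeline and 3,000-read depth, in which we measure sensitivity, specificity, calibration and added value over antibiotic exposure, comorbidity and treatment intensity.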